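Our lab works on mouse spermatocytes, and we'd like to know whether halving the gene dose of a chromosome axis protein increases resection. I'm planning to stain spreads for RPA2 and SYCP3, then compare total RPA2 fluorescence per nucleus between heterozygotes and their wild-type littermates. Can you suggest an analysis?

RPA staining on a meiotic spread need not all mark resected breaks. In SK1 budding yeast, the subunit Rfa2 forms large DAPI-poor clumps even in rad50S cells, where resection fails. In dmc1Δ rad51Δ yeast, reducing the axis protein Red1 makes clumps more common. Whether this carries over to mice is unproven, so start with a check of your own images.

Use SYCP3 to match stages, have someone code the slides, and inspect about 100 nuclei per genotype for large RPA2 masses in regions of weak DAPI.

If you see few or none, carry on with your normal RPA2 scoring, without any clump correction. Estimate break numbers independently, because more breaks can raise the signal just as longer tracts can.

If they are common, report their frequency separately from axis-associated foci. Try masking first and show the intensity both ways, since a mask might also remove resected DNA. In that event, rest any claim of increased resection on a direct assay of testis DNA, such as S1-seq or END-seq.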